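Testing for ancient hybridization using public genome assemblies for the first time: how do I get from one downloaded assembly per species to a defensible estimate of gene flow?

I would align orthologous loci, screen for gene flow with site patterns, then fit the best candidate events in bpp. One assembly per species is enough for strong events, provided you have at least three ingroup species and an outgroup. Exchange between sister species is largely undetectable with one haploid sequence each.

Check the assemblies with BUSCO, screen for contamination, soft-mask repeats and align with Progressive Cactus, which limits reference bias. Extract 2,000 to 5,000 single-copy noncoding loci of 500 to 1,000 bp, at least 10 kb apart. If the species are too divergent for that, use BUSCO genes.

Build gene trees with IQ-TREE and a species tree with ASTRAL. Run Dsuite on genome-wide SNPs from the alignment, correct for multiple testing, and use f-branch to narrow down candidates. Check that the two discordant gene trees are also unequally frequent, since rate differences among distant lineages can inflate D.

In bpp, compare no gene flow, each direction and an unsampled donor. Pilot on 200 loci, scale the theta and tau priors to your observed divergence, and run at least two chains, aiming for effective sample sizes above 200.

Report the introgression probability, phi, with its interval, and show that it survives different locus subsets and priors. With single sequences, support for a few percent can depend on what else is in the model, so fit species subsets and the full set, with and without major gene flow elsewhere. Report conflicting verdicts as unresolved. Finally, simulate data without gene flow and confirm that your pipeline finds none, though this cannot expose lineages or events you omitted.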